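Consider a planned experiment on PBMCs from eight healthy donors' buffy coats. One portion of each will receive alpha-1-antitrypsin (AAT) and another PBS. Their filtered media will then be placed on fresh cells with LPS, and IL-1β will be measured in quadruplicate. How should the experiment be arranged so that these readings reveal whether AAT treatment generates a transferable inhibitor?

Let B be a donor's release in PBS-control filtrate and T the release in AAT filtrate. Fractional inhibition is I = 1 − T/B.

Two things can raise I: material carried over from the stock and an inhibitor generated with cells. Intact AAT inhibits, so remove it with a 3 kDa filter and require I near zero for AAT incubated without cells.

What remains depends on the preparation. For native Zemaira, expect I around 0.25 to 0.5. For oxidized Zemaira, Prolastin, recombinant or affinity-purified AAT, I is indistinguishable from zero. Fixing protein concentration therefore does not fix I, and a null result speaks only for that preparation.

Could thiol content predict I instead? That would require knowing that free Cys232 is responsible. This is likely, but other oxidation-sensitive features remain candidates. An alternative's I must therefore be measured beside Zemaira's in several donors and consistently exceed replicate scatter.

The default follows: condition cells with 4 mg/ml native Zemaira for 30 minutes in serum-free RPMI, filter, and measure release after six hours with 1 µg/ml LPS.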